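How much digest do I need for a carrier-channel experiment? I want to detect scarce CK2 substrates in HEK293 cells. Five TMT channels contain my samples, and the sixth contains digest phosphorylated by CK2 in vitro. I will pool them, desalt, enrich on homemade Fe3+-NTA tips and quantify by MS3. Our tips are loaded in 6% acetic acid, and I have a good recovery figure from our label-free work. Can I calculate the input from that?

That calculation would probably underestimate your input. TMT-labeled phosphopeptides can pass through Fe3+-NTA in 6% acetic acid even though unlabeled ones bind, and TiO2 has a similar problem.

Equilibrate and load your iron tips in 0.5% aqueous acetic acid, about pH 3. Then measure recovery on a spare pool by comparing equal amounts of TMT-labeled phosphopeptide standards added before and after enrichment. Divide the first signal by the second. Your required input is the usual input multiplied by unlabeled recovery divided by labeled recovery. Reporter ratios cannot reveal losses, because carrier and samples escape together.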